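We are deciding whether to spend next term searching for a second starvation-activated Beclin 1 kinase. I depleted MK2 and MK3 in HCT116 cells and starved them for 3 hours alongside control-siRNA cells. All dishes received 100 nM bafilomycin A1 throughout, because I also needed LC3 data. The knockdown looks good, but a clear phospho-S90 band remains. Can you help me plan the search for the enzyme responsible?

First establish that starvation produces the remaining band. Your bafilomycin treatment can induce S90 phosphorylation on its own, so you could spend the term chasing a response to your assay reagent. Whether that response requires MK2 and MK3 is unknown.

For both control and depleted cells, prepare fed and starved dishes with and without the inhibitor. Express each phospho-S90 signal as a fraction of total Beclin 1. Base your decision on the starved-to-fed ratio in dishes that never received drug, and calculate the treated-to-untreated ratio in fed dishes separately. Do not subtract the drug signal from your existing data, because the two effects may not add.

Alongside these, pretreat fed cells for 1 hour with 5 mM N-acetylcysteine, then incubate with or without bafilomycin. Prevention of the band would implicate reactive oxygen species, an explanation that still has only limited support.

If depletion abolishes the drug-free starvation response, these data give no reason to search. If a reproducible increase survives, confirm the band with S90A and rule out residual MK2 and MK3 activity before screening.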